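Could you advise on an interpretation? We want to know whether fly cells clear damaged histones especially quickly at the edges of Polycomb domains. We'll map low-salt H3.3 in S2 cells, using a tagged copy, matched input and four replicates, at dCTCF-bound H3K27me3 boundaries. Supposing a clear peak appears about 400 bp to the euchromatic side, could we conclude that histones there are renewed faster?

Most people would worry about an antibody confusing H3.3 with H3, but your tag takes care of that.

My concern is that a single census is being used to judge movement. Numbers reflect how long residents stay as well as how many arrive. Mice with poorly migrating macrophages can have normal numbers in an inflamed abdomen, possibly because entry and exit both slow down.

Your residents are H3.3 nucleosomes. If they stay longer at boundaries, you might announce rapid clearance just where old histones persist.

Long residence is still a hypothesis, but your class of site is a known exception to the genome-wide rule. In averaged data from one fly line, dCTCF-bound boundaries combine an H3.3 peak with lower metabolic labelling than their surroundings. At GAF sites, both measures go up.

From your experiment, report enrichment only, and add that existing labelling points to locally slower turnover. To address renewal, run CATCH-IT, which captures newly made histones, in the same cells. Include GAF sites as a positive control, and compare peak with flanks after accounting for nucleosome density.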